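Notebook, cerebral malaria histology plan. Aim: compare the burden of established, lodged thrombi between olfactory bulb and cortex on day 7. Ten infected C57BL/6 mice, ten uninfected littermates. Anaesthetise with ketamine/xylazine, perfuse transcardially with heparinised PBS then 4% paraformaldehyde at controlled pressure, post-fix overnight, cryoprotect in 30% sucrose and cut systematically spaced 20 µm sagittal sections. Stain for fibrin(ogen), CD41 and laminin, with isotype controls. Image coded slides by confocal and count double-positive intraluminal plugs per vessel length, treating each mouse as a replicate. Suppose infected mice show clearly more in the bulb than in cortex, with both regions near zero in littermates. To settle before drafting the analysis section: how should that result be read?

Could the processing itself make the bulb look worse than the cortex? Heparin is my first suspect, since it acts on coagulation. However, it prevents further clotting and does not dissolve crosslinked fibrin during a brief flush, so it should mainly protect against clots forming at death. Perfusion will remove loose platelet aggregates, but the aim is to count established, lodged thrombi, and controlled pressure limits the risk of dislodging those.

The opposite problem is incomplete washout. A swollen bulb might perfuse poorly, allowing paraformaldehyde to fix residual blood in place, and healthy littermates would not reveal that. The antibody also recognises fibrinogen. Still, trapped blood should consist mostly of red cells with scattered platelets, particularly as these mice are usually thrombocytopenic by day 7. Requiring a plug positive for both CD41 and fibrin(ogen) makes this an unlikely explanation for a clear difference. Fibrinogen leaking through damaged vessels is largely excluded by confocal localisation within the laminin outline.

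Ketamine and xylazine depress the circulation, but a few minutes of anaesthesia seem unlikely to build regionally selective thrombi. Fixation and sucrose can alter tissue dimensions and staining, yet both regions share the same processing and sagittal sections. Counting per vessel length accounts for differing vascular density, and oedema should alter that length only modestly. Haemozoin or nonspecific antibody binding could add signal, but convincing false plugs should then appear in the isotype controls too.

I would go ahead with the analysis as planned, comparing regions within each mouse. I would read the result as an infection-associated burden of lodged, platelet- and fibrin(ogen)-containing thrombi that is greater per vessel length in the olfactory bulb than in cortex on day 7. I am fairly confident in that reading, with only a small risk that uneven washout inflates the difference. It does not depend on whether the plugs formed locally or arrived from elsewhere.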